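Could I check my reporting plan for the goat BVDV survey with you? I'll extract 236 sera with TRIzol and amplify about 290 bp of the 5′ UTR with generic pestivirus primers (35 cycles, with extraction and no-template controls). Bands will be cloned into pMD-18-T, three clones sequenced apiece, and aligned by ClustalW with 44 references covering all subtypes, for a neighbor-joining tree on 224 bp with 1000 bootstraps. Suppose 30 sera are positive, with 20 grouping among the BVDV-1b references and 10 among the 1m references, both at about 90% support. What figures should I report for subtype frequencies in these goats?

The obvious reading is that two thirds of your positive goats carry 1b and one third carry 1m, counting each animal once, since its three clones aren't independent observations.

What gives me pause is that 224 bp of a conserved region isn't much sequence. Could the tree have put strains in the wrong subtypes? The 5′ UTR does resolve deep branching poorly, and it can blur closely related subtypes. For that to change your counts, though, I'd expect to see samples falling between reference clusters, weak support, or references that fail to group with their own subtype. You have references covering all subtypes and two groups with about 90% support. Also, 1b and 1m are well separated, differing at very roughly a tenth of the positions in this region, or around twenty sites. A few polymerase errors in a clone wouldn't bridge that. Even if a sample's exact place within 1m is uncertain, that has no effect on the tally. Npro or E2 would help for naming a new subtype or tracing transmission, but you don't need them for these assignments.

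So, with your negative controls clean, I'd report BVDV RNA in 30 of 236 sera, or 12.7% (95% Wilson interval about 9–18%). Among the positives, BVDV-1b accounts for 20 of 30, or 66.7% (about 49–81%), and BVDV-1m for 10 of 30, or 33.3% (about 19–51%). Across all goats tested, those are 8.5% and 4.2%, respectively. State the denominator beside each figure, and say that subtypes were assigned by 5′ UTR phylogeny.

The straightforward reading holds, and you can report 1b and 1m at two to one in these goats.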